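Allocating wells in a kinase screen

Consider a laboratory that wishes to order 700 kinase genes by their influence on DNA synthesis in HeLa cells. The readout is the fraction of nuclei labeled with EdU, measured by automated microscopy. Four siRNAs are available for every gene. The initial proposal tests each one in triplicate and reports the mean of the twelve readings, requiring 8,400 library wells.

The dominant error in such screens belongs to the sequences themselves, and replication cannot remove it. Nor need separate wells improve the ranking, since a four-siRNA pool can be at least as reproducible as the mean of its members. Transfect 5 nM of each together, average two independent replicates (1,400 wells), and devote further wells to different sequences, beginning with the highest-ranked genes.

Because findings vary among laboratories, test both formats on a gene subset with matched replication. Retain pooling unless singles track another manufacturer's averaged siRNA scores distinctly better.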